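When is a detection strong enough to count? Single nuclei genotyped from amplified RNA can appear mutant far more often than bulk DNA allows, possibly because amplification and barcode errors invent molecules. Requiring support from a second sequencing method gives a more cautious list.

Animal surveys overestimate occupied plots when stale droppings and calls from next door are occasionally accepted. Confident sightings help to calibrate those weaker records. In each case, many observations let small errors accumulate, and firmer evidence is needed to gauge them.

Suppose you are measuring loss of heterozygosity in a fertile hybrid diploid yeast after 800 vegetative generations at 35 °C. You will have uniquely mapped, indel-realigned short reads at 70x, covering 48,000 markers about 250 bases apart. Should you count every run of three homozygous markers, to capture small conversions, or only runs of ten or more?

A permissive rule applied thousands of times collects false positives. Heterozygous stretches are your normal nuclei or vacant plots, short runs your doubtful detections, and spores your firmer evidence. The three-marker rule risks an inflated count, because runs under ten can be false even in such data, probably through diploid miscalling. Choose ten, accepting that real tracts below about 2 kb will often be missed.

1. Apply the minimum before merging runs.
2. Sequence all four spores of one tetrad from each of several lines.
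3. Score 4:0 tracts as confirmed, and 2:2 or 3:1 tracts as contradicted.
4. Reset the minimum to the smallest SNP count from which contradictions disappear.
5. Report shorter tracts separately, counting only those independently confirmed.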